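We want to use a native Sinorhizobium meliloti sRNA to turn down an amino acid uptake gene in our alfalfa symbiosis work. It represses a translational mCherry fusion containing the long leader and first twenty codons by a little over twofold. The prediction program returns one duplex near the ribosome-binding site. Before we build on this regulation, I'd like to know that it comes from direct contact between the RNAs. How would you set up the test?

Most people would mutate two sRNA bases, change their partners in the reported duplex and look for restored repression. That works when there is one site. But a program showing only its best answer can hide a second site that uses the same sRNA bases. Your mutation would disrupt both, and if both are needed, mending one would give a false negative.

Put your effort into locating sites before you clone. Compare a window of 10–15 sRNA nucleotides around the intended mutation with your entire leader and all twenty codons, counting wobble pairs. Block out the reported duplex, run the program again, and go through the sequence yourself. A match is worth keeping even if it is short or far from the ribosome-binding site.

Write out each pairing separately and find which target bases face the two you will mutate. Pick replacements that work at every candidate and leave the Shine-Dalgarno core, initiation codon and local structure intact. Given sites A and B, make A-only, B-only and A-plus-B reporters. The last needs four substitutions.

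Together with the unmodified reporter, cross these with empty plasmid, native sRNA and mutant sRNA, giving twelve strains. For each reporter, calculate repression as its fluorescence with empty plasmid divided by its fluorescence with sRNA. A shared baseline would confuse altered expression with altered regulation.

Should A-plus-B alone respond well to the mutant and escape the native sRNA, both sites participate. Should A-only and B-only each respond to both sRNAs, either site probably suffices. Persistent repression by native sRNA therefore cannot rule a site out. Follow up with gel shifts of A-plus-B RNA and both sRNAs, remembering that proving double occupancy takes stoichiometry.

There is little evidence on how commonly both repairs are necessary, and a clean switch at one site settles your question. If nothing rescues, investigate misfolding, an incorrect duplex or an indirect effect.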